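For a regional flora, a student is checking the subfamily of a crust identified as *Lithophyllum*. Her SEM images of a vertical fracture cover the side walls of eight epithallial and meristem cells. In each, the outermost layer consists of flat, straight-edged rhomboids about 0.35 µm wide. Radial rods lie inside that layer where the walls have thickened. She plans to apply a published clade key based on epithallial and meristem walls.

Start with how a wall becomes a score. A fracture exposes crystallites, the microscope records their outlines, and the observer matches those outlines to a category. The score is sound when the right layer is visible and its shapes are distinct.

In *Lithophyllum*, the second condition often fails. Primary crystallites in the perithallus, and usually the epithallus, look ragged or granular, so a plant with plates can be put in the wrong category. Such images call for a move to the hypothallus, either at the base or over a buried conceptacle.

Here, however, the outlines are straight-edged rhomboids in every cell. The ambiguity that would prompt that search is absent, and the tissue is the one her key was built on. She can proceed as planned.

1. She confirms that the scored crystallites lie outermost and parallel to the membrane, which separates them from the secondary layer and the lining of the lumen.
2. She takes shape from face-on examples, because a thin plate turned sideways projects as a rod.
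3. She checks size and consistency. Her plates fall within the expected 0.3–0.4 µm and recur across cells.
4. She records "rhomboidal plates, epithallial and meristem side walls," and lists the radial secondary rods separately.
5. She follows the key, comparing her images with references from those same tissues.

The combination supports placement in the Lithophylloideae. Should she later notice granules in the perithallus, they would not overturn it. Naming the species requires additional characters or DNA, since close relatives can share both crystallite shapes.

Which tissue shows plates best is only lightly documented, and reports from different labs are mixed. A look at the same walls in a sequenced reference is a sensible check on her reading, but she has no need to refracture this crust.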